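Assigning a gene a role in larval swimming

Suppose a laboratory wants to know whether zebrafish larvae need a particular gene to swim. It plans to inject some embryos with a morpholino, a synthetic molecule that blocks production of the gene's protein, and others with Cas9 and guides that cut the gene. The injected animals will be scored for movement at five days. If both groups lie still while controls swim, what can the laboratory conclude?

It can conclude that both reagents impair swimming. To claim that the gene is required, it needs null mutants, which inherit a disabled gene. In fruit flies, strong RNA interference and body-tissue CRISPR against pkm both leave adults stuck in food, although nulls show no such defect. If these fish behave similarly, agreement would assign the gene a requirement that it does not have.

Establish two independent null lines and confirm them by sequencing. Score homozygous larvae beside injected larvae and controls at the same age and temperature. If the nulls cannot swim, claim a requirement, ideally after rescuing them by restoring the gene. If they swim normally, report the gene as dispensable for swimming under those conditions.

To investigate a mismatch, inject each reagent into genotyped nulls and wild-type fish, comparing each with uninjected siblings. Immobility that persists without a functional target is an artifact of that reagent.

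A student asks, "How much can I trust this, and what if it gives no clear answer?"

A verified null shows whether fish can swim without the gene, but it cannot exclude subtle functions. The follow-up can also be ambiguous, since a defect that vanishes in nulls could reflect compensation or, for CRISPR, the loss of cutting sites. In that event, report the reagent and null results separately, leave the cause open, and make no claim of a requirement.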